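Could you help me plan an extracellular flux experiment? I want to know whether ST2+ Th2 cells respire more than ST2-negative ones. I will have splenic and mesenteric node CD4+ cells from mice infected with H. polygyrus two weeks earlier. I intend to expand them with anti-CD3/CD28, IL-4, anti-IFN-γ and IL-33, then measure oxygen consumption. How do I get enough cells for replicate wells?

Your replicates depend mostly on dropping anti-CD3/CD28. These cells were primed in the mouse, and stimulating them again cuts the proportion and total of ST2+ cells despite the IL-33. You would mainly be measuring ST2-negative cells. IL-4 and anti-IFN-γ can go too.

Grow unselected CD4+ cells for five days with human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL). Start each uncoated 12-well culture with 0.6 million cells in 1.2 mL RPMI 1640 containing 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin. Run a pilot with IL-2-only and antibody-stimulated controls, and scale up from the absolute GATA3+ST2+FOXP3− counts.

Avoid arginine withdrawal, rapamycin and polyamine synthesis inhibitors during those days. They impair development and would change which cells you assay.

The culture will still be mixed, so sort before measuring respiration. GATA3 staining requires fixation, but the TSLP receptor can replace it on live cells. Collect ST2+ and ST2-negative fractions within that gate and load equal viable numbers. Any difference will describe cultured cells and would need confirming in tissue Th2 cells.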